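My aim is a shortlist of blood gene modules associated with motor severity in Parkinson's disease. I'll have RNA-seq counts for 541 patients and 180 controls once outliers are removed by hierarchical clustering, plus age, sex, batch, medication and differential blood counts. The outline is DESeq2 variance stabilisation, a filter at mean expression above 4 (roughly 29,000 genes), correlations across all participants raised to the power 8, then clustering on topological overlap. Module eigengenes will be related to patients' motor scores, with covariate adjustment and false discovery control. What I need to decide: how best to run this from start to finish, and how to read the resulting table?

A blood eigengene responds both to transcription within cells and to which cells supplied the RNA. Even without any severity-related regulation, you would get convincing neutrophil, lymphocyte and batch modules, and some could track motor scores through cell proportions or treatment. Your covariates address most of this, although differentials miss finer subsets and reticulocytes.

The filter also deserves a quick look, because variance stabilisation maps zero counts to a dataset-dependent floor that can approach 4. Check that your 29,000 genes have reasonable raw counts. Sparse genes mostly remain unassigned, so they are unlikely to overturn strong modules.

Your outline is sound. Stabilise, filter and remove batch effects before calculating correlations, preferably robust ones. Confirm that power 8 gives reasonable scale-free fit and connectivity; it is plausible for an unsigned or signed hybrid network, whereas a fully signed one usually needs about 12 or more. Cluster on topological overlap, cut dynamically with a minimum of about 30 genes, and merge modules whose eigengenes correlate above roughly 0.75. In patients only, regress motor score on each standardised eigengene plus age, sex, batch, medication and cell proportions, then apply Benjamini-Hochberg correction across modules.

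Read each row as the adjusted difference in motor points per standard deviation of module expression, expecting modest effects. Shortlist modules with FDR below 0.05, annotated with hub genes and cell markers. Show estimates without cell adjustment alongside, since associations that vanish on adjustment probably reflect composition. Those that persist are candidate severity correlates, without implying causation.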